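Activity probes are meant to reveal working enzymes by tagging them. But when a dead relative of the protease cathepsin B is repaired, it can cut proteins and still go untagged, possibly because other alterations spoil the probe's fit.

Plant virologists meet something similar when they search for viruses by sequencing the small fragments into which plants chop viral RNA. Thoroughly infected samples can look clean, perhaps because that defence is weak in long-standing infections. Both methods rely on cooperation that a true positive need not give.

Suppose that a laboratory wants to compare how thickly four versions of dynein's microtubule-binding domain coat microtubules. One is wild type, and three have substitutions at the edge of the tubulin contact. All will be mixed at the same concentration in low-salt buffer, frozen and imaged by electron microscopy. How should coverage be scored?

The tempting shortcut is to measure how strongly the coat repeats, but a repeat asks more of molecules than being there, and those that don't oblige go uncounted. Here the repeat produces a diffraction stripe, the 80 Å layer line. Holding still is the counterpart of accepting the probe or chopping the RNA, so a domain that rocks in place would seem scarce. This can happen with kinesin, another motor. For these dynein variants it is only a suspicion.

To settle it, measure coverage separately, since the stripe depends on order as well as numbers. Average filament images without favouring well-coated ones, and total the density in a broad band outside the wall, comparing with bare and saturated controls. Ample density with a faint stripe indicates a disordered coat. Very mobile protein can escape even these averages, so check doubtful variants by spinning them down in the same buffer, with and without microtubules, and measuring how much pellets.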